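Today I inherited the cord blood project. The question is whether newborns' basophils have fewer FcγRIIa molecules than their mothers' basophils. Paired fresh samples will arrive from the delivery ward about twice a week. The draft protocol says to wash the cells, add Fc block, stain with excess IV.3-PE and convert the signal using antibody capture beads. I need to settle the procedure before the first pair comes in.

What stands out is the use of excess IV.3 on basophils. Adult basophils have something like 100,000 FcγRIIb sites against fewer than 10,000 FcγRIIa sites, and IV.3 at that dose can bind both. Picking up just a tenth of the FcγRIIb would roughly double my answer. I cannot assume that the error cancels within pairs, because babies and mothers may differ in FcγRIIb. Nor can I dilute the antibody, since counting needs saturation.

So each tube I count from will get unlabeled 2B6 N297Q to mask FcγRIIb. I will work on ice with azide, keep the Fc block if it proves not to compete, and allow 15 minutes with 2B6 at 10 µg/mL. IV.3 goes straight in for 20 more, followed by a cold wash. Beads stained at the same concentration will give me antibody-binding sites, from which I will subtract the converted fluorescence-minus-one background.

Other groups' results are mixed, so I want my own check. Against an unmasked aliquot, B cells should go nearly dark and monocytes should stay put. If B cells still glow, I will increase the 2B6.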